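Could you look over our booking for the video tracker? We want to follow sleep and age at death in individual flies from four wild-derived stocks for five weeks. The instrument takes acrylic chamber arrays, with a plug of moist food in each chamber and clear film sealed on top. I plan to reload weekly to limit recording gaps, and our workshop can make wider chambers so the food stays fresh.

Book a reload into fresh, dry-walled arrays every 2–3 days for all four stocks, and skip the wider chambers. Moist food under film produces condensation, which appears to kill susceptible strains and can mimic faster ageing. In microplates, extra space does not help and may harm older flies.

Your arrays may behave somewhat differently. Before relaxing the schedule, compare weekly and frequent reloads on replicate arrays for all five weeks, covering every stock and sex, with vials alongside. Let the most sensitive stock set everyone's interval.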